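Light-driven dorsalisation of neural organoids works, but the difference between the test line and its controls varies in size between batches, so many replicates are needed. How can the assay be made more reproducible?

My best bet is that baseline ventralisation varies between batches. Light can only dorsalise to the extent that Hedgehog has ventralised the controls, and too much agonist can overwhelm it. Check this in your existing data by plotting each batch's effect against its dark-control NKX2.1 or GLI1 level. If they track, titrate SAG over roughly 10 to 500 nM and choose a dose giving about 70 to 80% of maximal ventralisation. Use single-use aliquots from one lot and fix the start time. Running two doses per batch protects against shifts in sensitivity.

Next, standardise the starting material, since size affects both patterning and light penetration. Aggregate a fixed number of cells, such as 9,000 per low-attachment well, from cultures at 70 to 80% confluence within a narrow passage range. Bank all lines in bulk, reserve medium and matrix lots, and exclude size outliers before assigning treatments.

If the dark controls are steady but the illuminated test line varies, look at transgene silencing and light delivery. Measure the expressing fraction by flow cytometry at each setup and check it again at harvest. Re-sort if it falls, or move to a safe-harbour insertion if drift persists. Measure irradiance and medium temperature across the plate, randomise positions, avoid edge wells and feed under red light. Use a light dose just onto the test line's response plateau, provided the controls remain unaffected.

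If you use bPAC, check whether the controls are partly dorsalised too, narrowing the gap. Strongly expressed cytosolic bPAC can do this under prolonged illumination, and wild-type bPAC can do it in darkness. Compare each with the parental line. If affected, lower expression or light, use the less leaky F198Y variant, and take illuminated parental organoids as your negative control.

Split each line's aggregates between light and dark within every batch, and compare that difference between lines, with batch as a blocking factor. Around 8 to 12 organoids per condition across three or four differentiations is a reasonable start, but extra batches help more than extra organoids. Use pooled qPCR or automated marker fractions from several depths, because single sections sample patchy tissue badly.

Finally, include no-SAG and SAG-plus-vismodegib references, and set a minimum assay window beforehand. An early GLI1 measurement, about 48 hours after adding SAG, lets you abandon unresponsive batches before investing weeks in them.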